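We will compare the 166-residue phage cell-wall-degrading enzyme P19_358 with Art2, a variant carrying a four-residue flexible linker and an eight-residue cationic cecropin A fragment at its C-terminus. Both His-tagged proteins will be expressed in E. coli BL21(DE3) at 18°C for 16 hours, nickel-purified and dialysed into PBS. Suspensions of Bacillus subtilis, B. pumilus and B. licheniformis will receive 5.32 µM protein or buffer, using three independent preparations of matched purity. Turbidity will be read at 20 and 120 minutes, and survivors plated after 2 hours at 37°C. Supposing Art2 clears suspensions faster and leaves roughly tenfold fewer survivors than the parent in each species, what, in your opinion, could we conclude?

You could conclude that the C-terminal extension makes the enzyme more lytic and more bactericidal against these three Bacillus species under your conditions. The proteins are compared at equal molarity and matched purity, independent preparations guard against a lucky batch, and the buffer control accounts for spontaneous lysis. Plating shows that faster clearing comes with about one extra log of killing.

Might the extension work by altering the fold? Twelve terminal residues, four of them a flexible linker, are unlikely to reorganize the enzyme, and any such change would still be an effect of the extension. Better binding to the negatively charged wall is a plausible, untested mechanism, but Art2 is the more effective protein either way.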